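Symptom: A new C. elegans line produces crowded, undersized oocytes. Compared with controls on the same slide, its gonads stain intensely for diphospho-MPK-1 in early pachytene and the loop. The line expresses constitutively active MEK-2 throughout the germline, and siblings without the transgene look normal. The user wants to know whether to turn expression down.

Action: Reduce expression, because this is the expected picture of excess signaling. Bright staining can point the wrong way when it is limited to the loop and oocytes are normal, as after rskn-1 loss. This line directly activates MPK-1, and does so in early pachytene, where premature activity is linked to small oocytes. Use a weaker germline driver or partially knock down the transgene. Then restain alongside controls and measure oocytes at the same age and temperature. The early signal should recede as oocyte size recovers.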